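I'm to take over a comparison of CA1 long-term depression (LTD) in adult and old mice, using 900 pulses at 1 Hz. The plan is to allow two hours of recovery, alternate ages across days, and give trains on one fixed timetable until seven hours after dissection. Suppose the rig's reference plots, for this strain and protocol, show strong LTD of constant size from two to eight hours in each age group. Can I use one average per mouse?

The thing that could spoil an average is LTD changing while the slices wait. That happens in cool, submerged rat CA1 slices, where it takes hours to appear and an aged deficit at 3–5 hours mostly vanishes by 5–7. With that preparation I'd have to record and report two windows.

Here, though, the reference plots already show what I'd need to know. LTD is strong and level in both ages, under my own conditions, over a span that covers all my trains. An early slice and a late slice are therefore estimating the same quantity, and averaging them conceals nothing. Delaying the start or splitting the data would only cost me recordings and precision.

The fixed timetable also keeps the ages matched, and I'll write down dissection and train times as part of the normal record. I'll keep the two-hour recovery, calculate each slice's percentage depression, average those values for each mouse, and make a single comparison between the adult and old animals.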